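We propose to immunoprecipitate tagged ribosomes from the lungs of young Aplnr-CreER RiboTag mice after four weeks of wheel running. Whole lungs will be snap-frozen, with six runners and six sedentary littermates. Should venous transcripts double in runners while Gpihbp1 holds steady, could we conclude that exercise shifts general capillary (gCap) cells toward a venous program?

This readout averages over every cell carrying the tag. An average can move because a small subgroup grows or changes, particularly for transcripts the majority barely makes. More ribosomes from tagged veins could therefore pass for capillary reprogramming.

Aplnr-CreER labels mostly gCap cells, but tissue counts place about 4% of labeled cells in veins and arteries, possibly overlooking the smallest. Labeled venules also express Gpihbp1, so its stability is no reassurance. A CD31⁺ GFP⁺ sort with this driver is only gCap-enriched, and I suspect your pulldown is too.

Since ribosomes cannot be gated, add a GFP reporter cohort. Compare its CD31⁺ GFP⁺ cells with a candidate CD157⁻ Kit-high fraction, validated by depletion of Slc6a2 and Gja5. Attribute the shift to gCap cells only if it persists there, or appears within gCap cells in single-cell profiles.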